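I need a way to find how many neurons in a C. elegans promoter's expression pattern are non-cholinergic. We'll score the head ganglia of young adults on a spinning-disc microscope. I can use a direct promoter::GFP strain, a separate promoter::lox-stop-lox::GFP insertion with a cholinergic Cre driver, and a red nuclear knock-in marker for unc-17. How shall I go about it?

The tempting shortcut is one strain's count minus another's. But a difference describes what is left over only when the second set is contained in the first, and independently built labels may disagree about membership. Neurons unique to my Cre strain would make the non-cholinergic group seem smaller than it is.

Recombinase intersections in flies can apparently mark many cells outside their counted parent, by an unknown route. That doesn't establish it in worms, though comparing neuron identities between my strains should reveal it. Without verified nesting, I won't subtract or divide their counts. I'll cross the red marker into the direct GFP strain, identify every green neuron in each worm, and count those lacking a red nucleus.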